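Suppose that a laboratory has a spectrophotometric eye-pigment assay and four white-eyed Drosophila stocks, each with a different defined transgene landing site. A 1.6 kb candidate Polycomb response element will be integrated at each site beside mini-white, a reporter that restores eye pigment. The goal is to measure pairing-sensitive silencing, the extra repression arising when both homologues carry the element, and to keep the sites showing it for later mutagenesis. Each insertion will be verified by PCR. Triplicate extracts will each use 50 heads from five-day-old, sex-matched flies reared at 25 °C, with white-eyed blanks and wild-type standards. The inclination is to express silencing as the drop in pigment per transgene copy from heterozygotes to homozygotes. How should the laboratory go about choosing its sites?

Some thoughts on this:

Dividing pigment by copy number assumes that, without the element, two copies of mini-white would give twice the pigment of one. Would they? Drosophila homologues pair in somatic cells, so making a fly homozygous also gives each reporter a close neighbor. Enhancers near a landing site can then act on the opposite chromosome, and mini-white is very responsive to its surroundings. Pairing could therefore raise output per copy, by a different amount at each site.

Would that change the choice? Suppose a heterozygote gives one unit and the paired reporter alone gives four. If the element halves that, the homozygote gives two, and the calculation reports no silencing despite twofold repression. Conversely, flanking chromatin might repress paired reporters by itself, and the laboratory would end up mutating an element that was never responsible.

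Does pigment even track expression proportionally? White is part of a precursor transporter, so pigment levels off once other steps become limiting. A heterozygote at 70 percent of wild type can hardly double, and a homozygote at 100 percent would show an apparent 29 percent drop per copy. The wild-type standards would flag this ceiling, but could not correct it. Demanding that homozygotes be paler than heterozygotes would avoid that error, at the cost of discarding real, moderate silencing.

What about pigment accumulating with age, or Polycomb repression varying with temperature? Age, sex and temperature are matched, and triplicate pools of 50 heads average out individual variation, so I see no trouble there.

I am confident that the twofold baseline is unsafe, though I cannot predict which sites will depart from it. I would integrate the same reporter without the element at all four sites and measure heterozygotes and homozygotes of both constructs together. The laboratory should keep sites where the homozygote-to-heterozygote ratio is reproducibly lower with the element than without it, favoring those whose readings lie clearly above the blank and below the pigment ceiling.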